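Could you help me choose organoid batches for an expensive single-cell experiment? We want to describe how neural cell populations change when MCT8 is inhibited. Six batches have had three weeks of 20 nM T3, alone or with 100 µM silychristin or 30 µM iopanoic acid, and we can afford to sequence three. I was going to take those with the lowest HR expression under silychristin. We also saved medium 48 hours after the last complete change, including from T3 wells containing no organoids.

Measure T3 in the saved medium and use it to establish which batches were inhibited. For every arm, calculate depletion as 1 − (T3 with organoids / T3 in the empty wells). T3-only cultures usually remove most of the hormone, and silychristin should roughly halve that, although your cutoff needs pilot data from each line.

Drop the HR ranking. Weeks of silychristin plus T3 can drive HR above T3 alone, just as iopanoic acid does. Choosing the lowest values could discard well-inhibited batches and bias the cell populations you go on to describe.

Next, exclude batches where shrinkage or apoptosis could explain the reduced consumption. Measure 3,3′-T2 and 3′-T1 by LC-MS/MS and calculate T2 / (T2 + T1). Your silychristin arm should stay close to T3 alone, while iopanoic acid should shift the balance almost entirely to T2.

Choose three qualifying batches at random and sequence them with their matched controls. Describe the findings as effects of silychristin, since evidence for this approach is limited and off-target actions are possible. Extending them to genetic MCT8 loss would need a separate test.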